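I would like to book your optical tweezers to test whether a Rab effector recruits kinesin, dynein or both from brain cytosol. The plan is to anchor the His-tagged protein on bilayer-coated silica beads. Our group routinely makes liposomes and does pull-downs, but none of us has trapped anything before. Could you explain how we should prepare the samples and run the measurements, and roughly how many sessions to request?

Request four half-day sessions: one for training and three for independent preparations.

1. Coat 1 µm silica beads with small DOPC liposomes containing 3 to 5% nickel-NTA lipid and trace fluorescent lipid.
2. Wash, bind about 100 nM effector, then incubate in clarified cytosol for 30 minutes. Avoid EDTA and minimize DTT to protect the nickel.
3. Hold beads over polarity-marked microtubules for one minute each with 1 mM MgATP. Score 30 per condition, including an unrelated His-tagged control.
4. Record direction and stall force. Plus-end runs indicate kinesin, minus-end runs dynein, and reversals suggest both. Confirm by immunodepletion.
5. One-way beads may still carry both, since only motors facing the microtubule engage. For a subset, lift each clear, switch the trap off briefly so it tumbles, and retest. Allow about six placements, more if one direction is rare.

Before booking, blot the beads for kinesin, dynein and dynactin. If none binds, try adding the GTP-loaded Rab. If washed beads won't move, measure in diluted cytosol.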